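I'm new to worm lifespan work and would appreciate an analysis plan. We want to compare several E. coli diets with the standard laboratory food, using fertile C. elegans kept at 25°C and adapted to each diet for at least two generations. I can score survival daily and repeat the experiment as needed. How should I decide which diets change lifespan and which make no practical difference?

Your most important decision comes before collecting data: name the generalized Wilcoxon test as your primary analysis. In this system, diets mostly change the risk of dying in the first ten or so days of adulthood. Worms that survive this period on the standard food tend to last at least as long as the rest. The customary logrank test lets that later period offset the earlier one, so even a gain of about 15% in mean lifespan can come out nonsignificant.

1. Run all diets side by side in independent trials, preferably five or more. Record each worm's food, trial, last day, and whether it died or was censored.

2. Compare each diet with the control. At every death time, find one group's observed minus expected deaths (O−E) and the variance V, then form Z = Σw(O−E)/√(Σw²V). Using pooled survival for w stresses early deaths. After loading R's survival package, enter `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. Adjust the resulting p-values, for example with `p.adjust(p, "holm")`.

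3. Repeat with `rho = 0` to obtain logrank, and publish both. Logrank is the better test for proportional or later effects, which some diets produce, but switching to whichever gives the smaller p-value invalidates the analysis.

4. Answer your question about practical differences in days. Report the Kaplan-Meier mean difference and its confidence interval, plus the age when three quarters have died. Call foods interchangeable only if the whole interval lies within a margin you set beforehand. Neither a large logrank p-value nor a hazard ratio close to one establishes that.

5. Locate the effect by plotting daily mortality, −ln(1 − deaths/number at risk), averaged across trials, against age with a logarithmic vertical axis. Proportional hazards give parallel lines. A repeatable gap confined to young adults shows altered early mortality, which does not establish slower aging.

This expected timing rests on limited evidence. If you change temperature, sterilize the worms or begin diets in adulthood, run a pilot before choosing your test.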